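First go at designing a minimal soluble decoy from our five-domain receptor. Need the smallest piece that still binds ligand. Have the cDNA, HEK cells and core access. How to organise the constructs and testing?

I'd make nested truncations from both ends, find the shortest binder in each series, then test the overlap.

1. Set boundaries using AlphaFold and UniProt. Cut in linkers, leave a few flanking residues and keep disulphide pairs together.
2. Clone nine constructs: domains 1–5, 1–4, 1–3, 1–2, 1, 2–5, 3–5, 4–5 and 5. Give all the same signal peptide and C-terminal Avi and His tags.
3. Transfect HEK cells in six-well plates, including about 10% secreted BirA plasmid and 100 µM biotin. Harvest after four or five days, check secretion by western and dialyse out free biotin.
4. Capture equal amounts on streptavidin plates and titrate ligand from about 0.1 nM to 1 µM, with domains 1–5 and an unrelated protein as controls.
5. Make the overlap fragment, purify it and the best truncations by nickel affinity and size exclusion, and compare affinities by SPR or BLI at the core.
6. Check that they block ligand binding or signalling on cells, since a decoy must compete in solution.

Keep the smallest well-behaved piece within about threefold of the full ectodomain's affinity. If a fragment isn't secreted, shift its boundaries before writing it off. If your receptor is a homodimer, also test the plate-negative fragments on a streptavidin SPR chip before choosing the overlap, since an isolated domain can fail on plates yet bind well there. Fc fusions are the better starting format if binding is weak or the ligand is dimeric, and they also extend half-life in vivo.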